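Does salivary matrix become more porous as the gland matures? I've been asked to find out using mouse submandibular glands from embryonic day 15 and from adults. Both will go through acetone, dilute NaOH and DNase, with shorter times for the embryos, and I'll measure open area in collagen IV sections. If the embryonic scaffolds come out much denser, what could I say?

The comparison asks young and old material to withstand the same loss of internal support. If only the older material can bear it, preparation will create a difference that looks like development. Shorter exposure is no guarantee, since the cells are gone either way.

Embryonic and newborn mouse pancreas caves in after even mild alkali, probably because its matrix hasn't gained enough strength. For salivary gland that is only a suspicion, but the error would run in exactly the supposed direction. I might describe pores opening with age when I had really closed the young ones myself. So density alone would tell me little.

To settle it, I'll compare native glands at both ages with scaffolds made with and without prior crosslinking. I'll start from the treatment that preserves pancreatic lobules: fresh 5 mM EDC in 0.1 M MES, pH 4.7, for 5 minutes on intact tissue, rinsed off before acetone. If collapse is responsible, untreated scaffolds should have smaller matrix outlines than native glands, and EDC should narrow the gap. I'll then measure porosity using the mildest dose that holds shape while letting nuclei, cytoplasm and E-cadherin wash out.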